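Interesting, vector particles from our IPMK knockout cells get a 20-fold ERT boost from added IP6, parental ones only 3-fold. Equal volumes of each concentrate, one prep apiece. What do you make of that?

My best guess is that the knockout cores are less stable without added IP6, which fits IPMK's role in supplying it, but one prep each can't establish that. IP6-depleted cells often release fewer particles that still package substantial IP6, so equal volumes probably mean unequal inputs. Input cancels out of a fold change only when the assay is linear and above background.

1. Look at absolute copies first, normalized to p24. A lower knockout baseline that IP6 restores to parental levels supports your effect. Similar baselines with a higher knockout maximum would make me suspect that the parental reaction is saturating.
2. Run a threefold dilution series of both preps at matched p24 and melittin or detergent. If the parental boost grows on dilution, suspect saturation, incomplete permeabilization or carried-over stabilizers. If you use melittin, also try a higher dose with and without IP6. A more concentrated parental prep may keep enough membrane to protect its cores, in which case more melittin should selectively lower its no-IP6 signal.
3. Include no-dNTP controls. Plasmid carryover could inflate the parental baseline and compress its response, in which case repeat the DNase treatment.
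4. If the difference survives, make three paired preps and titrate IP6 from 0 to 100 µM, measuring early and late DNA. Blot for Gag processing too, since IP6 depletion can impair maturation.

Restoring IPMK in the producer cells is the best test that the knockout is responsible. To claim that the particles contain less IP6, you would need to measure it directly.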